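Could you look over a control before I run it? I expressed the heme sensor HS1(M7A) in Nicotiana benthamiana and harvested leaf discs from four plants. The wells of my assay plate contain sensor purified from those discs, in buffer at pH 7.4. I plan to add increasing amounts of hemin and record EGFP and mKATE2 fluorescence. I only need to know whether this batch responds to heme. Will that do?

These readings arise when heme binds the sensor and quenches EGFP, lowering EGFP/mKATE2. The heme must therefore reach the protein. In intact leaf discs, a hemin bath without surfactant can produce no response even in the cytosol, probably through poor uptake. There you would raise heme with 5-aminolevulinic acid and lower it with gabaculine, reading the cytosol, plastids or mitochondria because nuclei barely respond. Labs report mixed results, so check hemin beside those treatments if you later use tissue.

Your sensor is purified and in solution, so there is no uptake barrier. Go ahead with the titration.

Prepare fresh hemin and add it to a fixed amount of sensor, from zero to a clear excess, keeping the solvent constant. Include protein-free blanks at each dose. Once readings settle, subtract the blanks, calculate EGFP/mKATE2 and divide by the zero-hemin ratio. Watch mKATE2 as well, because concentrated hemin absorbs light and can distort fluorescence. A ratio that falls toward a plateau while mKATE2 stays fairly steady shows that the batch responds.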